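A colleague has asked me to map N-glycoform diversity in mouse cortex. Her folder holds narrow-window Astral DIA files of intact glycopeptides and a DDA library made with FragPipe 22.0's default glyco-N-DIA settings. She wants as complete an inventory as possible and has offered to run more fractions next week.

Her fractions can wait, because this exporter would still discard any glycan without a UniMod identifier. That can mean almost half the identifications in plasma. I don't know the figure for brain, so I'll count unique peptide-glycan pairs on both sides of the export. For the inventory, I'll search her DIA directly using Byonic's MS1-derived precursors, then check important glycans against their Y ions. DIA-Umpire would probably give me only a quarter as much, and having MSFragger read the scans as DDA would leave me nearly empty-handed.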